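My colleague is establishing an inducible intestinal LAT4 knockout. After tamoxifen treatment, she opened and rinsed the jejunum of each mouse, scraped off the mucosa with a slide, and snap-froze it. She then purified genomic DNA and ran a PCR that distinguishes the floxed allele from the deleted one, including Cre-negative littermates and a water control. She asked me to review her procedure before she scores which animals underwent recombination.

Her collection is appropriate, and she can score the gel as usual. Scraped jejunum is a concern when the thing being measured is LAT4 protein. Ruptured cells probably mix with digestive proteases and mucus, so the transporter may be badly degraded before it reaches a blot. That is the reason for washing the tissue and freeing intact villi with cold EDTA in protein work.

She measured DNA, which proteases do not cut. Indeed, ordinary DNA purification often destroys protein deliberately with proteinase K. The condition of the transporter in her tubes has no bearing on the PCR, and there is no reason to collect again.

She should confirm that the water lane is empty and that Cre-negative animals give only the floxed product. Any mouse with a deletion product of the expected size can then be recorded as recombined. Some floxed product may remain in those mice, because mucosa includes immune and connective tissue cells that lack the epithelial Cre. Any sample giving neither product should simply be rerun.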